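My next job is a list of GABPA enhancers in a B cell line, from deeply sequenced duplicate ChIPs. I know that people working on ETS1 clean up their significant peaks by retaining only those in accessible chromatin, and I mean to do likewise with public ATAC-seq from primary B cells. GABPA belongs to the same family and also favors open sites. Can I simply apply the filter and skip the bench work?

What would I be leaning on? In shallow, pooled ETS1 data from Jurkat, about a quarter of the peaks passing a 1% FDR miss a primary T cell DNase map. They are overwhelmingly distal and usually fail qPCR, so filtering is sensible there. Most are probably false, yet even there a stricter score cutoff might do the same job.

I am changing the factor, the cell pairing, the accessibility assay and the depth. Requiring agreement between my duplicates may already remove the doubtful calls, and the primary cell map could cost me real enhancers open only in my line. So I need my own check.

I'll classify distal peaks by direct overlap of their best 250 bp with the map and compare scores. Then I'll order primers for about ten outside peaks covering their score range, ten equally scoring inside peaks and two negative regions. Across two new ChIPs, passing will mean averaging at least twice the negatives' mean after input normalization.

Should score predict passing in both groups, or both mostly fail, I'll tighten the cutoff. Should outside peaks often pass whatever their score, the map becomes annotation. I'll apply the filter if the inside peaks alone pass.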